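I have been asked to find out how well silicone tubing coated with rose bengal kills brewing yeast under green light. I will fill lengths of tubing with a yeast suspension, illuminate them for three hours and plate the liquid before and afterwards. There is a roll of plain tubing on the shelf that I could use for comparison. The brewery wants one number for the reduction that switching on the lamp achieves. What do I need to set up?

Plain tubing presents a different surface, so I cannot assume it shares my background. Bare roughened acrylic loses about half of suspended E. coli within a couple of dark hours, while ZnF16Pc-coated acrylic loses hardly any. Subtracting the bare loss there understates what light does. My yeast and silicone might behave otherwise, so I'll run both tubings, lit and dark, in triplicate. If their dark losses differ, I'll list the plain tubing's loss separately and give the brewery the coated, lit log reduction minus the coated, dark one.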